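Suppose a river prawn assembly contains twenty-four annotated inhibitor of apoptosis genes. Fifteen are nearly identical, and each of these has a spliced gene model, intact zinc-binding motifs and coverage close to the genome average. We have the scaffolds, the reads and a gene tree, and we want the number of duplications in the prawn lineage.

An annotator records each matching locus, whatever put it there. Let H be the number of host loci. If a large DNA virus carrying k similar genes is integrated n times, the annotated count is about

N = H + kn.

Viral cargo can have introns and intact motifs, and each real insertion attracts its own reads. Neither gene quality nor depth therefore separates the terms. We must measure n from the surrounding DNA.

Insertions share sequence out to the element's ends. So align the flanks, extend their consensus until the similarity stops, and identify the unit through profile searches for viral polymerase, capsid and envelope genes.

An element of length L present n times occupies M = nL bases. Map the consensus back, sum the nonoverlapping matches, and obtain

n = M/L.

Each complete insertion also has two host junctions, so J junctions should give n ≈ J/2.

If kn is near fifteen, the whole clade could have arisen without any host gene duplication. Agreement is only suggestive, so subtract just the genes located inside elements, leave ambiguous fragments unresolved, and assess the remainder for allelism and duplication.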